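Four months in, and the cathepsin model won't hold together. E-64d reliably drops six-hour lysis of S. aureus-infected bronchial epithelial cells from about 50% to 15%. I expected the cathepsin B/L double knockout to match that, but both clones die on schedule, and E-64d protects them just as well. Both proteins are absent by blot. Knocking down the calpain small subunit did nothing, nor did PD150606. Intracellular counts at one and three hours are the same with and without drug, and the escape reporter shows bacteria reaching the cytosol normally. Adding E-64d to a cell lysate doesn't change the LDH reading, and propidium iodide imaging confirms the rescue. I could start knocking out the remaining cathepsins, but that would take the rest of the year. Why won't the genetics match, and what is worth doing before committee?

My best bet is that E-64d is hitting a bacterial protease, staphopain A (ScpA). It is a papain-family enzyme inhibited by E-64, and it speeds epithelial cell death after phagosomal escape. That fits your normal uptake and escape, and the protection in knockout cells.

Before committee, compare an scpA mutant with its parent, each with and without E-64d, in your six-hour assay. Include an sspB mutant to cover staphopain B. The Nebraska transposon library is the quickest source, but first confirm that its parent, JE2, shows the rescue. I'd expect the scpA mutant to give roughly 15% lysis or less, with little further protection from drug. Losing ScpA only delays death, so also read at eight and ten hours, when there should be enough lysis to judge protection. Check counts and escape, then complement with the scpAB operon, ideally alongside a catalytically dead version. Lost protection would favour ScpA as the target, though a host protease acting downstream also fits.

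While the strains ship, try labelling infected cell lysates with the activity probe DCG-04, looking for an infection-specific band that disappears with drug. For cell-free assays, use E-64 or E-64c, since E-64d is an ester prodrug. Don't rely on Z-VAD-fmk to test for caspases, as it can inhibit ScpA too.

If both mutants still kill and remain protectable, test the double mutant, then identify probe targets by mass spectrometry. I'd hold off on further cathepsin knockouts. You can already show committee a verified rescue, good evidence that B and L are dispensable, and a testable explanation.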